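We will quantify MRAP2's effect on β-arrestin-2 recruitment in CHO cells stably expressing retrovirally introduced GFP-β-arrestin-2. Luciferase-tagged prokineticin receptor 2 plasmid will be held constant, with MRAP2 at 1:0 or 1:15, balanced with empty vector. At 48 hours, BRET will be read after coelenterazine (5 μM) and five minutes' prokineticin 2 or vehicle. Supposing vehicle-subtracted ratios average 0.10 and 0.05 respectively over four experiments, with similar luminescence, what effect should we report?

Consider what your cells experience over the 48 hours. Both groups receive the same total DNA, but one makes a good deal of an extra membrane protein. If that lowered GFP-β-arrestin-2, BRET could fall simply because there was less acceptor. It would take roughly a halving of the pool, or more if arrestin is in excess, to explain your result. Your acceptor comes from an integrated construct in a common cell line, so it is not subject to variable plasmid delivery, and similar luminescence argues against a broad loss of expression or viability. That explanation is unlikely, and a direct GFP reading, ideally in the transfected cells, would confirm it.

During the same period, newly made receptor meets MRAP2 on its way to the surface. Luminescence counts receptors wherever they are, whereas prokineticin 2 reaches only those outside. MRAP2 can alter receptor trafficking, so reduced surface delivery could account for an appreciable part of the drop. That would still be a real reduction in recruitment in these cells, but you would need surface measurements to claim that each activated receptor recruits less well.

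In the final five minutes, receptors bind agonist, become phosphorylated and recruit arrestin while the coelenterazine signal decays. The decay affects both emission channels together and largely cancels in the ratio. Five minutes is normally near the recruitment plateau, so a pure delay would have to be substantial to halve the signal.

You should report that MRAP2 at a 1:15 plasmid ratio reduced prokineticin 2-induced β-arrestin-2 recruitment, measured as net BRET at five minutes, by about 50%, from 0.10 to 0.05. Give the agonist concentration and the confidence interval across your four experiments, and leave the mechanism open.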